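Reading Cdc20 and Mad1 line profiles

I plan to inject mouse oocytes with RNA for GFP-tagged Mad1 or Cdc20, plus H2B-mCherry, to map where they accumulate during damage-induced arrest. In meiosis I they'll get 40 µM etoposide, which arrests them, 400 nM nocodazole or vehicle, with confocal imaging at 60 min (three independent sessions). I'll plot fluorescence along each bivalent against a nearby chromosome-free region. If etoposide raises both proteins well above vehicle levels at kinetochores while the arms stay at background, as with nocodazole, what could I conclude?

The profiles measure local GFP concentration above the freely diffusing pool. Expressed protein could mark kinetochores without any damage, particularly Cdc20, but vehicle oocytes imaged at the same stage account for that. If etoposide caused no recruitment, their profiles would match. A clear increase in both proteins, resembling nocodazole, therefore indicates real accumulation.

Too little damage might leave recruitment on the arms below detection. However, this dose arrests the oocytes, so it supplies enough damage for the response being studied, and the kinetochore peaks show that both reporters can be recruited and detected. A sparse or rapidly exchanging arm pool could hide in the background, but there is no positive reason to invoke one. It would limit a claim of complete absence without changing where the accumulation is seen.

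The supported conclusion is that, at 60 minutes after an arresting dose, Mad1 and Cdc20 accumulate at kinetochores with no detectable enrichment along the arms. This favours kinetochore-based spindle checkpoint signalling over assembly at breaks throughout the chromosomes. Localisation alone does not establish that kinetochores are required for arrest, or whether the trigger is centromeric damage or disturbed microtubule attachment.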